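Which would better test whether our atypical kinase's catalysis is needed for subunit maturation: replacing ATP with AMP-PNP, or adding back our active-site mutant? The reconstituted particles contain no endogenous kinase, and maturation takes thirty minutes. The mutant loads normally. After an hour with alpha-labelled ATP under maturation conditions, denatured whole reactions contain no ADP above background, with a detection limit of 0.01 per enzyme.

Leftover wild type would be the usual objection, but your particles have none. The subtler issue is whether a crippled enzyme still does enough for a step that happens only once. RIOK1 D324A, for example, appears to split ATP and hold on to ADP and a phospho-aspartate, so it can rescue while looking dead in routine assays.

That explanation requires one hidden turnover. Denaturing your whole reaction would have exposed the resulting ADP, and you find none at a hundredth of that amount.

Use the mutant, since failure with an analogue could merely reflect poor mimicry. Run it beside wild type and a no-kinase control, and take full rescue as evidence that this step does not require the kinase to split ATP.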